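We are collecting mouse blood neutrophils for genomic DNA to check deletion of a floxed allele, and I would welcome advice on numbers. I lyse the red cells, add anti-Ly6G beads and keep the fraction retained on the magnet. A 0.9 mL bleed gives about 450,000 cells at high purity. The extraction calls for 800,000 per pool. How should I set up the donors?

Pool two untreated mice per extraction, which should give about 900,000 cells, and run your beads as usual. Donors sometimes benefit from platelet depletion when neutrophils are isolated by negative selection, because cells with platelets attached are probably thrown out with the magnetic fraction. You are capturing Ly6G-positive cells and keeping that fraction, so a neutrophil is retained even if it carries platelets. That route of loss does not exist in your protocol, and pretreatment is unnecessary. Just count each pool before extracting.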